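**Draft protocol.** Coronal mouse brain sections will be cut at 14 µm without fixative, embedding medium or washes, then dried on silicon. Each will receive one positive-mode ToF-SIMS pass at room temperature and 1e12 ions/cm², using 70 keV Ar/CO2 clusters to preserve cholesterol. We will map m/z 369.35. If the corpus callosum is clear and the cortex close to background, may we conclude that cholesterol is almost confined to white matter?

**Comments.** Extraction of lipid during preparation would be the customary objection, but these sections never meet a solvent.

The weaker link is the assumption that the method which best preserves an analyte also best detects it. At a fixed dose, survival is only one requirement, alongside ejection and ionisation. A method that is poor at those can push moderately supplied regions down to background.

Here Ar/CO2 is the preserving method and cortex the vulnerable region, so the conclusion would write off cholesterol that is really present. Matrix suppression could deepen the contrast further.

Under these conditions, 40 keV C60 gives more m/z 369 in both regions despite its greater fragmentation, perhaps because each impact removes more. It is not a sure fix, since some labs nearly lose grey matter with C60 as well. Amend the draft as follows.

1. Start with 70 keV water clusters at 0.20 eV/u, about 20,000 molecules each. They show both regions and appear less prone to matrix effects.
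2. Compare them with C60 and Ar/CO2 at matched dose. Use spare brain in positive mode, because rankings shift with sample and polarity.
3. Average counts/(dose × area) over about five areas each in cortex and corpus callosum.
4. Adopt a beam that detects cholesterol throughout, and check its callosum-to-cortex ratio against independently measured concentrations before interpreting the contrast.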